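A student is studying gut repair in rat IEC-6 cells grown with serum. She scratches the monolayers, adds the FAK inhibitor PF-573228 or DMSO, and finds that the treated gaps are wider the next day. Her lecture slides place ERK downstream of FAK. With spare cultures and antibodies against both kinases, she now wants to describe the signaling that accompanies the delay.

**Does delayed repair imply less phospho-ERK?**

No. In Caco-2 cells, this drug can lift phospho-ERK well above baseline within an hour and keep it high at 24 hours, while FAK phosphorylation and migration decline.

**Will her rat cells do likewise?**

She must check, because other systems show decreases or no change. She should blot both kinases at one and 24 hours, dividing each treated phospho/total ratio by the same hour's DMSO ratio and testing two-sided.

**Would increased phospho-ERK mean the drug failed?**

No. She should judge inhibition by FAK-pY397.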